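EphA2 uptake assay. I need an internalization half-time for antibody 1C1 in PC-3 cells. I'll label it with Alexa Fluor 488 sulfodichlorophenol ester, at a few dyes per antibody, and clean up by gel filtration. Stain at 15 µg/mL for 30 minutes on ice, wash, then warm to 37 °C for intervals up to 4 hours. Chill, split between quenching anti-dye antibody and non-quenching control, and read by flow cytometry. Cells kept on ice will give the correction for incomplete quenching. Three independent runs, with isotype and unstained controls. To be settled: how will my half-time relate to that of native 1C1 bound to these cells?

The sulfodichlorophenol ester reacts with lysines and N-termini, so some dye could land near an antigen-binding site, and each dye adds negative charge. Since 1C1 drives uptake by binding and clustering EphA2, a label that substantially weakened binding or aggregated the antibody could change the rate.

That is unlikely at this degree of labelling. An IgG has roughly 80–90 lysines, mostly away from the binding sites, and a few dyes spread among them will leave most molecules fully functional. They add only about 2 kDa to a 150 kDa protein. Alexa Fluor 488 is hydrophilic and has little tendency to cause aggregation or membrane sticking at this loading. Staining at 15 µg/mL, about 100 nM, should accommodate a modest affinity loss, and molecules that cannot bind are washed away before timing starts. The measured rate then depends mainly on receptor clustering and endocytosis, which the dye has little reason to alter.

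The readout is also suitable. Gel filtration removes free dye, the isotype control measures nonspecific binding, and fluorescence is essentially unaffected by endosomal pH.

For each time point, subtract background and divide the quenched signal by its unquenched partner to obtain R. The same ratio for cells kept on ice, R0, gives the unquenchable surface fraction. The internalized fraction is (R − R0)/(1 − R0). Sample closely early on, for example at 0, 5, 10, 15, 30 and 60 minutes, followed by 2 and 4 hours, and warm and chill quickly. Fit each run to an exponential rise with a free plateau, calculate the half-time as ln 2/k, and report the mean, spread and plateau across the three runs.

The measured half-time should match that of native 1C1, prebound to PC-3 cells under the same conditions, to within ordinary experimental variation. No correction for the label is needed.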